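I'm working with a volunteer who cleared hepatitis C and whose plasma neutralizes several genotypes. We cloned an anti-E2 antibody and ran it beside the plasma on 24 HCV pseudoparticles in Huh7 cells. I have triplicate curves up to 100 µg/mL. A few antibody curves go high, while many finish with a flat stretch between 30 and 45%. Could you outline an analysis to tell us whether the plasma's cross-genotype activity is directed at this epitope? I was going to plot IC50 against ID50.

That plot would treat all those flat curves as resistance, and you could wrongly conclude that the plasma targets something else. Score the whole panel at 20% absolute inhibition instead.

Fit y = T/[1 + (m/c)^h], where c is concentration, m is midpoint, h is slope and the plateau T floats. Then take IC20 = m × [20/(T − 20)]^(1/h). Sensitivity requires T above 20 and a reproducible, dose-dependent crossing by 100 µg/mL.

This approach rests on limited HIV-1 experience, and HCV pseudoparticles can be noisy, so validate it yourself. At matching doses on every isolate, an irrelevant antibody should give no IC20, and weak neutralizers should not appear broad. Lift the threshold above control scatter if necessary, without consulting the plasma results.

Now look for shared positives and a strongly negative Spearman correlation with ID50, tying resistant isolates as weakest. Confirm that existing E2 mutants resistant to the antibody also lose plasma sensitivity. Report maxima and IC20, IC50 and IC80 breadth. A match supports a common epitope, but shows neither protection nor that this clone alone produces the titers.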